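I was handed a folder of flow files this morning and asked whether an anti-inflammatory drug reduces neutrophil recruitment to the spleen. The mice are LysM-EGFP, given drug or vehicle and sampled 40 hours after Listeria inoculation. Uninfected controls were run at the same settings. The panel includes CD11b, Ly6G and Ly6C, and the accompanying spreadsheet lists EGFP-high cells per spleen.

I could compare the spreadsheet columns immediately, but that would assume EGFP-high still means neutrophil at 40 hours. With Listeria established in the spleen, I should expect the monocyte and neutrophil histograms to lie almost on top of each other. If monocytes brightened, a drug that reduced their numbers could look like a drug acting on neutrophils. If neutrophils dimmed, I would be missing some of them.

So I need to recount without the green channel. Within live CD11b-positive cells, I'll take Ly6G-positive, Ly6C-intermediate events as neutrophils and Ly6G-negative, Ly6C-high events as monocytes. The drug comparison will use those neutrophil totals, with one value per mouse.

The evidence for merging peaks is slim enough that I want to see it in these files. I'll overlay EGFP for both populations and calculate their ratio of medians, expecting severalfold in uninfected mice and about one in infected vehicle mice. Comparing each population with its baseline will show which shifted. The drug group gets its own check. Wherever the peaks merge, I'll relabel the old column as EGFP-high myelomonocytic cells.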